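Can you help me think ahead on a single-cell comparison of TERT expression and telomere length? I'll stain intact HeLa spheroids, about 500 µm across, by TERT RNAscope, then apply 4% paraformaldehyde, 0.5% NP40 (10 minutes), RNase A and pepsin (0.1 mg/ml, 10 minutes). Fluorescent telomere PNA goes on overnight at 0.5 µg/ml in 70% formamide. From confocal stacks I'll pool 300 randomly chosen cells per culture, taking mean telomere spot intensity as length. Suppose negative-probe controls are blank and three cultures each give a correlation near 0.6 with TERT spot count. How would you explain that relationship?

Telomere spot intensity reports length only when probe reaches every telomere equally and its light is collected equally well. RNAscope counts likewise depend on reagent access and on spots being bright enough to detect. In an intact 500 µm spheroid, the centre lies roughly 15 cell layers in. Ten minutes each of detergent and pepsin will act mostly on the outer layers, so even a small PNA given overnight meets unevenly exposed targets, and the RNAscope reagents face their own penetration limits. Scattering and aberration also dim confocal signals substantially over the first 50 to 100 µm or so, leaving the core largely unreadable without clearing.

Both measurements therefore fall with depth. Outer cells will show more TERT spots and brighter telomeres, and deeper cells less of both, even if their telomeres are identical. Pooling randomly chosen cells could readily turn that shared gradient into a correlation of 0.6. Blank negative probes only exclude nonspecific signal, and three cultures would agree because they share the same geometry.

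My leading explanation would be position in the spheroid, and I wouldn't take this result as evidence that cells with more TERT have longer telomeres. Quiescent, hypoxic inner cells may really express less TERT, but that would also line up with the staining gradient. A true link remains possible, although transcript counts fluctuate over hours while telomere length changes over many divisions, so a strong one isn't especially expected.

Plot both signals against distance from the spheroid surface and imaging depth, then see whether the correlation survives among cells matched for both. Add a centromeric PNA in another colour as a reference for access and light loss. The cleanest test is to dissociate the spheroids and stain the cells as a single layer. A correlation that persists there, after centromere normalisation and matching for cell-cycle stage, would deserve a biological explanation.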